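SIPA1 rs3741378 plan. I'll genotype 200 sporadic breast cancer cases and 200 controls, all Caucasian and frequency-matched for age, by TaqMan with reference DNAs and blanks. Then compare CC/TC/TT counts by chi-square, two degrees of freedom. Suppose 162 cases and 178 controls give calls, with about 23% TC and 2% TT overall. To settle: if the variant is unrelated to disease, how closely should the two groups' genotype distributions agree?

I picture the DNA going through extraction, storage, thawing and cycling. It may fragment or carry inhibitors, but its inherited C or T stays the same, and both alleles sit on essentially the same short amplicon. Poor handling should therefore mostly lose samples regardless of genotype.

Still, 38 cases and 22 controls fail, so I wonder whether weak heterozygotes are falling between clusters. To shift the case TC frequency by about nine points, roughly 23 of those 38 failures would need to be heterozygous, against nine expected. That is strong selection, and nothing suggests it. A T frequency of 13.5% predicts 23.4% TC and 1.8% TT, closely matching the calls. I would glance at the cluster plots, but mainly expect lost precision.

Then I notice that there are only about seven TT individuals, giving expected counts of 3.2 and 3.6. These fall below the usual guideline of five, but with similarly sized groups they distort the chi-square approximation only modestly. An exact test would settle a borderline P value.

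If the variant is unrelated to disease, I expect agreement within ordinary sampling error, with both groups near 75% CC, 23% TC and 2% TT. That means roughly 122, 37 and 3 cases, and 133, 41 and 4 controls. The CC or TC difference has a standard error near 4.6 percentage points and should usually stay within nine, while TT should stay within about three. Chi-square should average about 2 and exceed 5.99 roughly one time in twenty.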